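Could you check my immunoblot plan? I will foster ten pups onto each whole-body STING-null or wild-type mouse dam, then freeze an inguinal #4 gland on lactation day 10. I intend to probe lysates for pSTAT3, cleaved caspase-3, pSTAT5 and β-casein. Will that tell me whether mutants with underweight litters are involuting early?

Add thoracic #3 from every dam, and lyse it separately. In these mutants, #3 involutes while #4 keeps normal involution markers, so your blot would miss the regression. Strong β-casein would not establish milk delivery either. Compare genotypes within each position, looking for more pSTAT3 and cleaved caspase-3 and less pSTAT5, and fix the opposite glands to confirm alveolar loss. If regression is helping to slow the pups, as seems likely, omitting #3 would also hide part of your explanation. Budget two lanes per dam.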